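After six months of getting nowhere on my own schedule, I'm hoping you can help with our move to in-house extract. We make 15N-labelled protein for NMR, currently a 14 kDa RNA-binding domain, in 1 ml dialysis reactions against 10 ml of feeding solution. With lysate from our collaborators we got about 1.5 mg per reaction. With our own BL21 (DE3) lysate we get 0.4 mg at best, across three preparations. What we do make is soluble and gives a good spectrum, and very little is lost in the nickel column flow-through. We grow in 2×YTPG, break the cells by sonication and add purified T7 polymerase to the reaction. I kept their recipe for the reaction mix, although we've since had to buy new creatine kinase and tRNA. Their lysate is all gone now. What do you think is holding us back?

My best bet is that their recipe's magnesium doesn't suit your lysate. In order, I'd check these:

1. Titrate magnesium 6 mM either side of the recipe in 2 mM steps, in both reaction and feed.
2. Your lysate may be dilute or weak. Try 20 to 40% by volume. If it stays poor, harvest earlier (OD600 2 to 3), resuspend at 1 ml per gram and compare gentler sonication doses. If you skip run-off, try an hour at 37°C and a second spin on an aliquot, since this can restore some activity to over-sonicated lysate.
3. The new reagents could limit all three preparations. Try fresh creatine kinase, matched by units, and tRNA at zero, one and two times normal.

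Screen in 50 µl dialysis reactions, since batch assays can miss early stalling. The quickest discriminator is to send your collaborators lysate to test with their reagents. Good yield there implicates your mix; otherwise, copy their strain and preparation exactly.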